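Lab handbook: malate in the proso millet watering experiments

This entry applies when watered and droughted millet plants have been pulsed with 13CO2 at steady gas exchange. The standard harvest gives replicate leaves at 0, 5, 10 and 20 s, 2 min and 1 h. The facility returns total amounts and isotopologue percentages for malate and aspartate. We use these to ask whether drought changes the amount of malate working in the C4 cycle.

1. Record the labelled percentage of malate at one hour as a maximum. However well replicates agree, it can include non-photosynthetic malate that labels slowly.
2. Check that unlabelled aspartate (m0) drops in one phase, typically below 10–20% by 2 min. It serves as our reference because it shares malate's precursor and is normally almost all active. Inactive aspartate biases the answer upwards.
3. Regress malate m0 (%) on aspartate m0 (%), using individual leaves from **0–20 s only**. Slow pools have barely labelled by then. Look for curvature in the residuals, because drought could shift the linear window.
4. Subtract the intercept from 100 and record the confidence interval. This is the active percentage, since the intercept represents malate still unlabelled at complete aspartate labelling. It will be too low if active malate lags aspartate.
5. Multiply total malate by that percentage divided by 100. Use a separate fit for each treatment, because the fraction may change.
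6. Compare the results of steps 1 and 4 in each treatment. Other groups' findings are mixed, and the gap may be minor in our plants.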